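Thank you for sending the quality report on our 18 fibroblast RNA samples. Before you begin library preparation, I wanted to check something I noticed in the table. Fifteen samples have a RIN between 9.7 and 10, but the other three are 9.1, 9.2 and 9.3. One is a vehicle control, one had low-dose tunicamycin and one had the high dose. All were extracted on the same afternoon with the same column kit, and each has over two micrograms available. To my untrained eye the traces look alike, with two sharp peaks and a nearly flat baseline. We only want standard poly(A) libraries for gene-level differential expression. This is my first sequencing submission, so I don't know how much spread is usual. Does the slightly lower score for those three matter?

No, the lower scores don't matter, and all 18 samples are suitable for standard poly(A) libraries. The usual guideline is a RIN of at least 7 or 8, so 9.1 is comfortably above it. A spread from 9.1 to 10 is normal for cultured cells extracted together, and small differences in loading or baseline can shift the score by a few tenths.

You are reading the traces correctly, too. Two sharp ribosomal peaks and a nearly flat baseline are what intact RNA looks like. The three samples also fall in different treatment groups, so there is no sign that quality tracks with tunicamycin exposure. Two micrograms is plenty, as a library typically takes 100 ng to 1 µg.

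There is no need to re-extract anything or adjust for RIN in your analysis, and your methods can simply state that all samples had a RIN of at least 9.1. We can go ahead with all 18 as planned.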